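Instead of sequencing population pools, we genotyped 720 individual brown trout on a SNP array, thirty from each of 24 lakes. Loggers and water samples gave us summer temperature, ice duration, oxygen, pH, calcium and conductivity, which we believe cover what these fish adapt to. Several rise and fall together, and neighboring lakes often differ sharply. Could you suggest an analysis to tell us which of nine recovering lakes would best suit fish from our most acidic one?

Your 720 fish represent just 24 environments. Individual genotypes give good lake frequencies, but add no new contrasts for distinguishing calcium from pH. Entering all six measurements together therefore yields unstable coefficients, and the ranking may be worse than one based on environmental distance alone.

Convert the genotypes to lake allele frequencies, retaining all L markers that survive quality and frequency screening. Use a genetic PCA to set the number of latent factors, and standardize all lakes with the sampled lakes' means and standard deviations.

Then comes the step that matters most: run six latent factor mixed models, each with one measurement, and place their effect vectors side by side in an L × 6 matrix B. Shared effects get counted repeatedly, but that tends to be the smaller error.

For each recovering lake, take its vector d of differences from the donor and calculate the geometric offset, dᵀBᵀBd/L, including the off-diagonal terms. Smaller is better.

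Support comes only from simulation, so see whether your favorites hold when you drop each sampled lake.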